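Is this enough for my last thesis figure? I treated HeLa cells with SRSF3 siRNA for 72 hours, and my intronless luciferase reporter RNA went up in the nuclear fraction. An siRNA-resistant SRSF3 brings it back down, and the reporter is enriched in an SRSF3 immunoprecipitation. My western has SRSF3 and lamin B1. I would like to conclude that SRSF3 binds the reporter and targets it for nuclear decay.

**Best answer:** That conclusion could credit bound SRSF3 with an effect caused by missing decay factors. Your knockdown is expected to deplete the exosome adaptor NEXT too, which could explain much or all of the rise. Binding does not exclude this, and your rescue may simply restore NEXT.

Add its subunits RBM7, ZCCHC8 and MTR4, plus RRP40, to your western for every condition, quantifying against diluted control lysate. Check whether a known NEXT substrate also accumulates. If the subunits drop, write that SRSF3 promotes turnover directly or indirectly, and discuss both routes.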